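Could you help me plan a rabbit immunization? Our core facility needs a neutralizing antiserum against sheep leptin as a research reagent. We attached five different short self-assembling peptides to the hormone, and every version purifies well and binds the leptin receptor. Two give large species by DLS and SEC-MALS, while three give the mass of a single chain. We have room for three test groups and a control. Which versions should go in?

Most people would begin by taking the two large species and shelving the rest. That could lose your best immunogen, because a fusion can appear monomeric by both methods and still raise much stronger responses than unfused protein. All five remain eligible, and I would reserve at least one group for an apparent monomer.

To help choose it, immobilize the receptor for surface plasmon resonance. Inject each fusion and plain leptin at 200 nM for two minutes, then record fifteen minutes of dissociation, about six times each. Plot the natural log of the fraction of signal remaining against time. A slope shallower than leptin's, beyond replicate scatter, hints at avidity that sizing missed. An unchanged slope rules nothing out.

Also favor differing peptide types known to assemble, and settle ties with the smaller or more shielded scaffold.

Give the controls the same leptin sequence unfused, matching dose and adjuvant. Support for this approach is limited and may not carry over to rabbits, so let neutralization, anti-leptin titers and anti-scaffold titers determine the winner.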